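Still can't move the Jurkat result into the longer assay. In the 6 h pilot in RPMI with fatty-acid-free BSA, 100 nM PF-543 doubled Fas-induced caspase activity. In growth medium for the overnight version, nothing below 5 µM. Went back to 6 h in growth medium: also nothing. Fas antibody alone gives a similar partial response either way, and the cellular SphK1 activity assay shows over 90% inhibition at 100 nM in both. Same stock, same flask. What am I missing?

My best bet is that the serum in your growth medium supplies the S1P you're trying to remove. PF-543 stops the cells making it through SphK1, but 10% FBS typically brings tens of nanomolar, enough to activate its receptors. Your 6 h comparison points to the medium rather than timing, and the activity assay rules out serum soaking up the drug. The effect at 5 µM is probably off-target, so I wouldn't build on it.

Test this at 6 h in four media: RPMI with fatty-acid-free BSA, the same plus 100 nM S1P, 10% charcoal-stripped FBS, and your usual growth medium. In each, run vehicle, 100 nM PF-543, Fas antibody and the combination. Wash the cells twice first and add S1P with the inhibitor, about an hour before the antibody. S1P dissolves poorly, so dry down a methanol stock and take it up in warm 4 mg/mL fatty-acid-free BSA.

If S1P abolishes sensitisation in BSA and stripped serum restores it, you have your explanation. Stripping removes other things too, so the add-back is the more telling result. Include 10 nM and 1 µM if you have room, since rescue only at the top dose would be less convincing.

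If S1P doesn't rescue, the next candidate is other survival signalling from serum, with the cells depending on SphK1 only when deprived. Similar responses to Fas alone don't exclude that. Sensitisation returning in stripped serum would then suggest another lipid, such as LPA, while continued protection would point towards growth factors or incomplete stripping.

For the overnight assay, use stripped serum if it works, or fall back on RPMI with 0.1 to 0.5% fatty-acid-free BSA and insulin-transferrin-selenium, checking that untreated cells stay healthy. Retitrate the antibody to about 20 to 30% death and read annexin V with a viability dye, because caspase activity can peak and fade by morning. Report the effect as conditional on the medium.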